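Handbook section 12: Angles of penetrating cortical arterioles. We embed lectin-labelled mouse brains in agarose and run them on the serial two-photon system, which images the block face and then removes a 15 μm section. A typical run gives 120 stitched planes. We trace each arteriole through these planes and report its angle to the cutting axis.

1. Embed 90 μm fluorescent agarose beads around the brain, a few hundred per plane. Smooth-looking stacks can drift a few hundred microns, mainly along one axis, mimicking tilt.
2. Match bead centres across planes. A sphere's cross-sections share one lateral centre, whereas vessels may really lean.
3. Solve all offsets d together, fixing one at zero. Minimise Σ[(x_bi − x_bj) − (d_i − d_j)]²/(σ_bi² + σ_bj²) over beads b shared by planes i and j, so that centres with large uncertainty σ count less. Repeat for y.
4. Subtract the offsets before tracing, so that angles reflect anatomy.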